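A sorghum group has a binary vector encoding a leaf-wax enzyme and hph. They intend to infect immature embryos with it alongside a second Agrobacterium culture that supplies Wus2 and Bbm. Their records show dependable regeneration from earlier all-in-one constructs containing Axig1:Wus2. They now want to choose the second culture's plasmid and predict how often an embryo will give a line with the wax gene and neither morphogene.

The usual choice would be the trusted Axig1 cassette, but its record shows only that it supplies enough WUS to the cell containing it.

Consider what two cultures produce. Cells with no T-DNA or only the helper die under hygromycin. Cells with both can regenerate but must be discarded. Only cells with the wax construct alone are useful, and they have no Wus2 transgene. Therefore:

Useful events per embryo = stable wax-only cells per embryo × fraction stimulated by neighbours × fraction then recovered as plants.

The middle term depends on WUS output from helper cells. With weak Axig1 it can approach zero, taking the whole product with it however good delivery is. It follows that the group should use strong PLTP to drive Wus2 as well as Bbm. Mixing nine parts wax culture with one part helper, both at OD550 0.7, then favours wax-only cells.

They can provisionally expect about one event per ten embryos, confirmed by PCR and junction analysis, though their trait or genotype may give less. Direct evidence for the promoter's role is limited, and a pilot with otherwise matched helpers would test it.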